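## A Tet switch that stays on

At least one TetR/PtetA cassette that is regulated by anhydrotetracycline (aTc) in E. coli is virtually constitutive in an EM42-derived Pseudomonas putida strain, even on a low-copy RK2 plasmid. With a GFP reporter, uninduced cells are already bright, and 0.5 µM aTc makes little difference over 2 h. The cause is unknown.

It is tempting to validate a switch in E. coli and expect, at worst, some extra leak after transfer. That can cost you both your uninduced control and your control over timing. When this cassette drives a highly active deaminase–T7 polymerase fusion, substantial mutagenesis occurs without inducer.

Results differ between labs. Other Tet designs are inducible in P. putida, from a leaky twofold to several hundredfold. Some are also called TetR/PtetA, so the name does not predict behaviour. Whatever your strain, check your exact cassette and backbone before relying on the off state.

## Checking the off state

Put GFP in your cassette. Grow three independent transformants of each host with and without 0.5 µM aTc for 2 h, alongside empty-vector cells. Measure fluorescence by cytometry or per OD, subtract each host's empty-vector background, and divide induced by uninduced. E. coli should induce, confirming that the plasmid and aTc work.

If uninduced P. putida is near background and induced cells are bright, you have a switch. If uninduced cells are bright, the off state is unreliable, and a ratio near 1 means always on.

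## Mutagenesis without a switch

An always-on cassette is workable for continuous evolution, though not known to be better than a regulated one.

Set the level of mutagenesis through the deaminase and uracil-DNA glycosylase (Ung). Deleting ung or expressing the Ung inhibitor UGI raises mutant frequency several hundredfold with the lamprey deaminase pmCDA1.

For light mutagenesis, use pmCDA1 with repair intact, or rat APOBEC1 with ung deleted. In a roughly 700 bp target, the rare clones that lose gene function carry about one mutation each. For dozens per such clone, use pmCDA1 with ung deleted, which also mutates DNA beyond a single T7 terminator.

None of these choices controls timing. Deleting ung also raises off-target mutation, so allow for the same with UGI.

## Keep or replace the cassette

If constant expression suits your experiment, keep an always-on cassette. If timing matters, first try replacing or retuning the regulator. That remedy is unproven for this construct, so repeat the check and, for a mutator, measure uninduced mutant frequency too. Proceed only with a version that stays off without inducer.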